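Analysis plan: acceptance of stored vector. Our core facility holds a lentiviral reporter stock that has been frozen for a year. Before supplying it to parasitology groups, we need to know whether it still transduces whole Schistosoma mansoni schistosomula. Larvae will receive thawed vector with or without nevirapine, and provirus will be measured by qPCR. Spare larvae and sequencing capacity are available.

Acceptance will not depend on the nevirapine arm. We expect roughly equal signals even from good stock, because antiretrovirals, including those needing no metabolic activation, can leave provirus undiminished in intact schistosomula. We will add a matched dose of vector heated at 65°C for two hours and sequence vector–genome junctions. The stock passes if heating brings the signal near background and active vector yields junctions where the terminal CA of the long terminal repeat directly meets worm DNA. Evidence for the drug insensitivity comes from one laboratory, so we will retain nevirapine as an exploratory check.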